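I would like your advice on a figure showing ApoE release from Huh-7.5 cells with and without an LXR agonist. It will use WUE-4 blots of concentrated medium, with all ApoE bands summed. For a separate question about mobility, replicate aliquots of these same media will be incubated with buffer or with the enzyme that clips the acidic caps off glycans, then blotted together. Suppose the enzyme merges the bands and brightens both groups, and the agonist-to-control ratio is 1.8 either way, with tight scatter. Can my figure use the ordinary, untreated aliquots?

Yes. With those readings, keep the undigested ratio.

The enzyme you describe is neuraminidase, which removes sialic acid. That sugar lowers the WUE-4 signal of Huh-7.5 ApoE, and it can distort a comparison when a treatment leaves one group more sialylated than the other. This is why such media are normally digested before their intensities are compared.

Your mobility experiment happens to supply the check for that problem. The merging of the bands shows that the enzyme was active. Both groups becoming brighter is expected, and what matters is whether their ratio moves beyond replicate scatter. If it stays at 1.8 with tight replicates, the bias cancels between these control and agonist media, and there is nothing to correct.

Quantify the undigested lanes as you intended, summing the ApoE bands and dividing agonist by control. Show the variation among your independent cultures, and mention in the legend that neuraminidase and mock digests gave matching ratios. Then go ahead and present the 1.8-fold increase.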